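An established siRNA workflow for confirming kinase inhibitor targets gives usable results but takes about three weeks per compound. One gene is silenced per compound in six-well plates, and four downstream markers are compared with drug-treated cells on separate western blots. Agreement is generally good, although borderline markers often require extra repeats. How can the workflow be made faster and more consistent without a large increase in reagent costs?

I'd keep the siRNA comparison and replace the four separate westerns with multiplexed fluorescent blots, since blotting and repeats probably take most of the time.

- Move to 12-well or 24-well plates and reverse transfect from a master mix at about 10 nM siRNA. The savings will cover extra replicates.
- Start three independent transfections on staggered days in one week, timing drug treatment so that each set is harvested together at 48 to 72 hours.
- Run knockdown, non-targeting, drug and vehicle samples on the same gel. Two colours and membranes cut by size should cover four markers on one or two blots.
- Establish each antibody's linear range once, normalise to total protein, and include an aliquoted reference lysate on every gel.
- Set acceptance rules beforehand, such as at least 70% protein knockdown and a minimum marker change based on past control variation.

This should bring a compound down to roughly two weeks or less, with several running in parallel. Bank knockdown and matched control lysates for compounds that share a target.

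For higher throughput, 96-well in-cell westerns are cheaper per sample, provided the antibodies are highly specific. If one marker causes most repeats, move only that one to an ELISA. Before switching, rerun one clear and one borderline compound to confirm that the calls agree.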